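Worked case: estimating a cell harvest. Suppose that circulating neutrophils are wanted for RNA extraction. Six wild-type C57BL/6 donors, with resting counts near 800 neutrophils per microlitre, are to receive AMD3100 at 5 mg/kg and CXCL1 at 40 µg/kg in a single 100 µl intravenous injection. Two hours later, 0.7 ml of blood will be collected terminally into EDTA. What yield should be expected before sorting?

Any estimate assumes that the donors tolerate two stimuli delivered at once. When treatments are pooled to increase an output, their harms may combine quite differently from their benefits, and the safety of each ingredient does not establish that of the mixture.

In this case, AMD3100 loosens retention in the marrow while CXCL1 draws cells out. Injected together at these doses, they can kill mice rapidly, by an unknown mechanism. A calculation from mobilization alone could therefore promise millions of cells from donors that never reach collection. The evidence is limited, and experience differs between laboratories.

The estimate should be made for a schedule that has been tolerated: AMD3100 first, and intravenous CXCL1 20 minutes afterwards. The response is then roughly additive, at 10 to 14 times baseline, against about 8 for CXCL1 alone. This gives 8,000 to 11,200 neutrophils per microlitre, or about 6 to 8 million per donor at the peak.

Verify both tolerance and yield in a few mice before booking the sorter. Set humane endpoints, keep the 20-minute gap, observe without interruption after CXCL1, and stop at signs of distress. Sample before dosing and at one, two and three hours to choose the harvest time.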